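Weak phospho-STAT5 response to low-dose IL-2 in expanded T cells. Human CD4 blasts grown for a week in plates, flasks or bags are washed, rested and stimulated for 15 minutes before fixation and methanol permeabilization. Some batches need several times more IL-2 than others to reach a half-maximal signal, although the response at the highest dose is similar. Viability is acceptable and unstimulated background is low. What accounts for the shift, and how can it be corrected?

The likeliest cause is variation in surface CD25. It confers high-affinity IL-2 binding, so cells with less need more IL-2 but can still reach the same maximum through CD122 and CD132. CD25 is usually declining by day 7, at a rate influenced by donor, feeding and density, and vessels can differ in crowding and cell contact.

The main possibilities, in order, are these:

- CD25 differs between cultures. Standardize activation, bead removal and vessel, keep cells at 0.5 to 1 million per mL, and fix the timing of the last IL-2 feed.
- The rest differs. Short rests leave receptors occupied or internalized, while long ones lower CD25. Wash three times, compare four hours with overnight, and keep the better interval constant.
- Low doses are being lost. Dense cells deplete IL-2 and plastic adsorbs it, so stimulate at no more than a million cells per mL, using fresh dilutions containing 0.1% BSA.

To distinguish them, titrate a good and a poor batch together from about 0.1 pM to 10 nM, staining an unfixed aliquot of each for CD25. Lower CD25 in the poor batch points to culture history or rest, while a shift that disappears implicates assay handling.

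If CD25 tracks with vessel, split one donor across all three to confirm. If any cultures are rocked or shaken, include a matched stationary one, since days of agitation can lower CD25 despite added IL-2, though not in every system. If batches still vary, restimulate with CD3/CD28 and assay three days later, after resting, alongside a frozen reference batch.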